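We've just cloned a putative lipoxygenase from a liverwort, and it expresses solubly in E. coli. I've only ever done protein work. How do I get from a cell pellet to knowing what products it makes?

I'd incubate cleared lysate with fatty acids, look for activity by UV, then identify the reduced products by HPLC and mass spectrometry. Purification can wait.

1. Sonicate the pellet from 50 mL of culture in 3 to 5 mL of cold 50 mM Tris, pH 7.5, with 150 mM NaCl and no EDTA, then spin. Prepare empty vector lysate too, and buy soybean lipoxygenase as a positive control.

2. Make 10 mM ethanol stocks of linoleic, alpha-linolenic, arachidonic and eicosapentaenoic acids, since liverworts contain C20 as well as C18 substrates. Keep them in glass under nitrogen in the freezer.

3. Add 5 to 20 µL of lysate to 1 mL of 100 µM substrate in a quartz cuvette and follow A234, trying pH 6 to 9. A rise of 0.25 means about 10 µM product. A short lag is normal.

4. Scale the best condition to 5 mL for 15 minutes at room temperature, open to air. Add a few milligrams of sodium borohydride and leave for 15 minutes on ice to convert hydroperoxides to stable hydroxy acids.

5. Acidify slowly to pH 3.5 (it fizzes), extract twice with ethyl acetate in glass, dry under nitrogen and dissolve in methanol just before analysis. If samples must wait, keep them in dry acetonitrile at minus 80°C.

6. Run on C18 in methanol, water and acetic acid at 80:20:0.01, watching 235 nm, plus 270 nm for conjugated trienes from double oxygenation or epoxide opening. Compare with purchased hydroxy acid standards. Normal phase is better if isomers overlap.

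7. Have a facility locate the hydroxyl by negative ion LC-MS/MS. GC-MS also works well, but needs methylation and silylation.

8. Assign R or S on a chiral column against standards. A racemic mixture of several positional isomers suggests autoxidation.

Equal pairs of triene peaks suggest a leukotriene A-type epoxide. Some can apparently survive extraction and slowly react with methanol, giving methoxy artifacts 14 mass units above the diols. To check, extract with minimal acid and compare aliquots stored in methanol and acetonitrile.

Rehearse with the soybean enzyme and linoleic acid at pH 9, which also gives you a 13(S)-HODE standard. If yours seems inactive, add 1 to 2 µM hydroperoxide to prime it, try 0.5 mM calcium, and check with an oxygen electrode, which catches products that UV misses.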